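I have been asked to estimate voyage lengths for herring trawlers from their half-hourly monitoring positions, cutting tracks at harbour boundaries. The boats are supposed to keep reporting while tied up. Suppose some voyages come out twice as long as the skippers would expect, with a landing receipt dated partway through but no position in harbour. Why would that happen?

That would look like two voyages joined at a missed call. A boundary rule cannot cut without a position inside it. This happens with North Pacific pollock boats, where about an eighth of trips can lack an in-port record at one end. Breaks in transmission are the leading explanation, though unconfirmed, and badly placed zones or quick stops may contribute.

For herring I need my own check. I'll get independently timed calls, since receipt dates are too coarse, and compare reporting intervals at missed calls with the others. That shows which repair to make, without telling me why a transmitter went quiet.

If reports arrived on schedule, I'll correct the zones or request more frequent positions for short stops. If the misses sit in long silences, I'll infer calls from distance to harbour, speed and gap length, tuned port by port. Date-checked receipts will supply missing end ports, and I'll add travel time to the dock. Once the rebuilt durations agree with the independent times, I'll use them.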